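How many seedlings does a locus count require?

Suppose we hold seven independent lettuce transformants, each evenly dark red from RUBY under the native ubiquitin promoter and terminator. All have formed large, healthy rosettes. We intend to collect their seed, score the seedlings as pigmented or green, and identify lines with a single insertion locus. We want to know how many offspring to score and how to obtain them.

Each seedling comes from one egg and one functional pollen grain. With k unlinked hemizygous insertions, a gamete lacks them all with probability (1/2)^k. Selfing requires two such gametes for a noncarrier, so the pigmented fraction is 1 − (1/4)^k.

That calculation presumes seed exists. Seed number equals ovule number multiplied by the fraction fertilized and filled, and in evenly dark red plants this fraction collapses, apparently through male sterility. Despite vigor and yellow pollen, expect 0–50 selfed seeds rather than a thousand. This range is provisional, so leave some heads to self as a check.

Since the eggs still function, replace the pollen. Stagger wild-type sowings, wipe their pollen onto the red plants' stigmas from first bloom, tag the heads, and harvest roughly two weeks later.

Only the egg now contributes RUBY, so the fraction becomes 1 − (1/2)^k, or 0.50 for one locus and 0.75 for two. At n = 48, the one-locus standard error is √(0.25/48) ≈ 0.07, against a gap of 0.25. Thus 40–50 offspring usually suffice, which matches the tens that crossing provides. Needing hundreds calls for a weaker cassette.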